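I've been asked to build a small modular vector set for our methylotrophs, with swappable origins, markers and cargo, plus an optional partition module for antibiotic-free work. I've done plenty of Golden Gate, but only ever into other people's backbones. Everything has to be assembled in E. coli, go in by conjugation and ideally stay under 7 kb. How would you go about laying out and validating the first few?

I'd use a SEVA-like layout, with a fixed RP4 oriT and four slots: origin, marker, partition module (or short spacer) and terminator-flanked cargo. Assemble backbones with BsmBI, using one high-fidelity overhang set, and reserve BsaI for replacing a fluorescent cargo dropout.

Budget 2.5 kb for the origin, 1 to 2 kb for the marker, 1.5 kb for partitioning and 0.6 kb for oriT and terminators. Cargo space gets tight, so start with the compact kanamycin marker. Build four vectors: mini-RK2 (oriV plus trfA) and pBBR1, each with and without partitioning. For single-copy work in alphaproteobacteria, repABC brings its own partitioning but needs an additional E. coli origin.

If you choose a larger, type IA partition module, its ParB can spread from parS and silence neighbouring genes. Flank the module with lac operators and put lacIq (about 1.2 kb) on the backbone to supply enough LacI for a roadblock. Omit IPTG. This may not carry over from E. coli, so compare retention with and without lacIq.

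Validate them in this order:

- Sequence each whole plasmid, checking any restriction sites you removed, since origin changes can alter copy number.
- Find the kanamycin concentration that stops each recipient, trying 10 to 50 µg/ml.
- Mate overnight at 30 °C using a DAP-requiring donor such as WM3064, then select without DAP. Include recipient-only and known-vector controls.
- Restreak, confirm free plasmid by rescue into E. coli, and check reporter expression.
- Measure retention in three cultures over about 50 antibiotic-free generations on your working substrate.

Before ordering parts, conjugate existing RK2 and pBBR1 vectors into each host, so you only domesticate origins that work.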